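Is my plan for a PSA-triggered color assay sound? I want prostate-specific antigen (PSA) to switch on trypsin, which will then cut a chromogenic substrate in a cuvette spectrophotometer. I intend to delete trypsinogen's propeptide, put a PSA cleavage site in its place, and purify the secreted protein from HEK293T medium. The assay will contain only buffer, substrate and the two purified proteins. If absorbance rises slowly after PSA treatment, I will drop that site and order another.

I would change the construct first. Putting a new site in place of trypsinogen's acidic propeptide can sharply lower activity after activation, so your rule could throw out a good site. The acidic segment may help folding and site presentation, or it may just be a spacer. The reason isn't known.

1. Build a version that runs signal peptide, whole native propeptide, PSA site, mature trypsin. The cut must expose the mature N-terminal isoleucine, so leave no cloning residues at that junction.
2. Build your site-only version alongside it, and give both the same C-terminal His tag.
3. Express both and compare secretion by blot. Replacement may also reduce yield, though the evidence for that is thin.
4. Purify them in the same way and use equal amounts, since purity affects activity per milligram.
5. Incubate each at 37°C with and without 10 μg/mL PSA. About four hours is a workable activation time with the propeptide present, but follow cleavage and activity over 24 hours before judging the site.
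6. Compare activated and untreated Vmax from your absorbance traces, because some background activity remains.

At four hours, keeping the propeptide can give about four times the trypsin activity per milligram. The benefit is known for one PSA site in protein from HEK293T cells, so the paired constructs will tell you how much it matters for yours. If they perform equally, either is fine. If both fail, test your PSA on a free peptide carrying the site.

The cost is that enterokinase still activates the longer construct, and can give higher specific activity than PSA does. If the protein had to stay off around enterokinase, you would remove that enzyme's site and try a non-cleavable spacer, whose benefit isn't established. Your cuvettes contain no enterokinase, so make the version with the propeptide your lead design.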